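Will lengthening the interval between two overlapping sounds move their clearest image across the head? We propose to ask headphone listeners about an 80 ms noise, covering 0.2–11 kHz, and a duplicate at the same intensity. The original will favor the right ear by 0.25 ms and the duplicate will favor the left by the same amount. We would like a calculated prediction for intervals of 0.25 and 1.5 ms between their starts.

Interference between the copies creates level differences that neither has alone. Let D be the interval and T the size of the interaural time difference (ITD). The copies arrive D+T apart at the right ear and D−T apart at the left. Summing two equal sinusoids at frequency f gives power gains of 4cos²(πf(D+T)) and 4cos²(πf(D−T)), respectively.

Subtracting left from right yields −4 sin(2πfD) sin(2πfT).

When D equals T, this becomes −4 sin²(2πfT), which is never positive. Wherever levels differ, the left ear is stronger. That is the probable reason people hear the duplicate's side at this interval.

When D is 1.5 ms, the two sines change sign at different rates. The right ear wins at 500 Hz and the left at 800 Hz, so no single band can speak for the spectrum. People nevertheless mostly choose the original's side, and the overlap favors it even without onset and offset differences. Counting all the overlap's ITDs equally misses this, giving a distribution centered near zero.

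To proceed, we assume that timing matters most during rising envelopes. That is the likely account, though adaptation or delayed inhibition remains possible.

We first need local timing, so we filter each ear's total waveform into 64 gammatone channels between 0.2 and 1.5 kHz. The Hilbert transform provides envelopes and phases, and ITD is the interaural phase difference over 2πf.

We next need a common scale for rises. For each channel and ear, set z = (envelope derivative − its mean)/its standard deviation, taking both statistics during the overlap.

The function w = 1/(1+exp(−z)) approaches one on steep rises and zero on steep falls. Enter every overlap ITD into a histogram with weight w(left) × w(right), then average over channels and 100 noise samples. Its displacement and skew predict a direction, though not an angle.

We should expect the image to cross from the left at 0.25 ms to mostly the right at 1.5 ms.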